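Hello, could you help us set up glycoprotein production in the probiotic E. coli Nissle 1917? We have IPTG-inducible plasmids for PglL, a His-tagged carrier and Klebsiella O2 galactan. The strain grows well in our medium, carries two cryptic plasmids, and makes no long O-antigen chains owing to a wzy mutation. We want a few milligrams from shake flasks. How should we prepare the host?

I'd start with the fact that your strain's own pathway is broken at just one step. Established stocks keep functions nobody chose them for, and their effects pass for experimental results. The supposedly wild-type yeast X-33, for example, has a defective histidine enzyme, so its slow growth in unsupplemented medium can be mistaken for the species' limit.

Nissle still has enzymes for building its own O-antigen units. If they interfere, you'll get little conjugate and may wrongly condemn your plasmids.

This can happen in K-12, which makes no O-antigen at all. Even after waaL is removed, residual genes suppress some systems, and deleting wbbH through wbbL can improve sugar yield with PglL and O2 about twelvefold. Nobody has established why, and your cluster differs, so treat that only as grounds for checking.

Delete waaL first, to stop glycan being diverted into lipopolysaccharide. Then measure the ladder's share of total carrier on an unsaturated anti-His blot. If it's high, keep that host. If it's low, confirm galactan synthesis and try removing Nissle's own O-antigen assembly genes, preserving wecA and anything else the galactan needs. Compare conversion and purified sugar per litre with plasmids and induction held constant.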